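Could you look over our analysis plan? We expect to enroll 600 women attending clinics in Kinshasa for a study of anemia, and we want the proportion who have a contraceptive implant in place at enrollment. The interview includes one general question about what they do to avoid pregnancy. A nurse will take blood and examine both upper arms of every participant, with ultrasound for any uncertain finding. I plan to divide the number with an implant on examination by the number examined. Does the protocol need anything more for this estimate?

Your plan is suitable as it stands. Extra questions matter when an implant count comes from what women say. At selected sites in DRC and three other African countries, describing and asking about each method after a general question can roughly double implant reports. Results differ between labs, so anyone relying on interviews should check this in a local pilot and, with consent, against clinic records.

Your count comes from examining every participant. A woman who leaves her implant unmentioned will still be counted, and a woman who reports one that has been removed will not. Whether prompting uncovers real use or draws false reports makes no difference to your numerator.

1. Obtain consent and examine each woman privately, whatever she said in the interview.
2. Resolve uncertain findings by ultrasound, and record the implant as present or absent.
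3. Divide the number with an implant by the number examined, and give a confidence interval that accounts for sampling by clinic.

Report this as the proportion of enrolled clinic attendees with an implant in place, and keep the interview at its present length.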